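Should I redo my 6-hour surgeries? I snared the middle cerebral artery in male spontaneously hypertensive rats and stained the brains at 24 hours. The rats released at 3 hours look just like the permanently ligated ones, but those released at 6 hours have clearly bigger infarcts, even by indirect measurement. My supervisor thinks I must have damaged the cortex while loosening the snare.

Keep those animals in your analysis. Permanent ligation does not set the maximum, because late reflow can add injury after earlier reflow has stopped making any difference. In this preparation, expect parity at 2 to 4 hours and around one and a half times the permanent volume at 6. Before blaming your hands, check that matched shams are undamaged and that swelling also rose, shown by a lower contralateral to ipsilateral hemisphere ratio. Results vary across labs, so confirm it against concurrent permanent controls. Residual edema may contribute, so avoid claiming greater lasting tissue loss.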